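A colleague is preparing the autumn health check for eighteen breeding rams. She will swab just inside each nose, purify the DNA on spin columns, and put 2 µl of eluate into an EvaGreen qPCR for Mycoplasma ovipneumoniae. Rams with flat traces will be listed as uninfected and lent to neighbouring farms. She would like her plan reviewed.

A flat trace cannot clear these rams. Sheep swab extracts can carry an unidentified inhibitor through column purification, and an affected assay misses most infections in undiluted nasal DNA. She should swab the nasopharynx and test each extract both undiluted and at 1:10 in PCR-grade water, accepting amplification with the correct melt peak in either well. Some infections will still escape. Approve the loans only after negatives have been cross-checked by conventional 16S or nested rpoB PCR on nasopharyngeal extract, with any product sequenced.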